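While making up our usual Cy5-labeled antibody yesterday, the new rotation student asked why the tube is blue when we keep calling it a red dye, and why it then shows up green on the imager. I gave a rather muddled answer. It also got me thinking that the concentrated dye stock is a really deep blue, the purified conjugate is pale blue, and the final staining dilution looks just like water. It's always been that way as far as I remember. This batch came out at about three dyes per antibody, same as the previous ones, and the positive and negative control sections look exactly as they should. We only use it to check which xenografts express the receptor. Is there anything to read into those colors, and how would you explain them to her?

Those colors are all normal, and with three dyes per antibody and good controls, your batch is fine to use. She's run into three different meanings of color, which I'd explain like this:

- The tube looks blue because of the light left over. Cy5 absorbs orange and red light, most strongly near 650 nm, so white light passing through comes out blue.
- We call it red, or more strictly far-red, because of the light it emits, near 670 nm. That glow is hard to notice in room light, and our eyes are not very sensitive there.
- It looks green on the imager because the software paints it green. The detector only records brightness through the Cy5 filter, and the display color is arbitrary.

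The fading from stock to conjugate to staining solution is just dilution. The stock is typically millimolar in dye, the conjugate is in the micromolar range, and the staining solution is usually tens of nanomolar. By then it absorbs too little light for you to see, but the imager easily picks up its fluorescence against a dark background.

To make it stick, open yesterday's positive control and let her switch the display from green to red to gray while watching the pixel values stay the same.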